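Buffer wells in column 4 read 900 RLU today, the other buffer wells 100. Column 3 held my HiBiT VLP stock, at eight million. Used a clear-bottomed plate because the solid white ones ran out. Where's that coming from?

That's almost certainly light from column 3 leaking into column 4. Clear bottoms let light travel sideways between wells, and your extra 800 RLU is only 0.01% of eight million, which is very ordinary crosstalk. Your buffer is fine, given that the other wells read 100.

To confirm it, move the liquid from an affected buffer well to a distant empty well and read it again. If it drops to about 100, it was stray light. If it stays high, a trace of stock got in by splashing or on a tip, so set up fresh blanks with new tips, loading them before the stock.

For today's data, use the distant buffer wells as your blank and leave column 4 out. The stock reading is unaffected by the leak, but reread any weak samples that sat next to it, including in column 2, since a few hundred extra counts would matter there.

Until the solid white plates arrive, leave one or two empty columns beside bright samples and keep the blanks at the far end. Diluting the stock 1:100 in buffer with 0.1% BSA should bring the leak down to around 8 RLU, and also lets you check that eight million was within the linear range. Don't compare raw readings between the two plate types, as they collect light differently.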